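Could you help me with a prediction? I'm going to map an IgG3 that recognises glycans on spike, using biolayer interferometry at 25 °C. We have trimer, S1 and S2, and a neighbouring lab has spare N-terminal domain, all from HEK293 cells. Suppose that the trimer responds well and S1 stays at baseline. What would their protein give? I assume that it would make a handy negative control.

It might give your best response. You are predicting a small fragment's behaviour from a bigger one that includes it, and shared sequence doesn't guarantee shared presentation. Different boundaries possibly alter which surfaces are reachable, or which sugars end up on them, but the cause hasn't been pinned down. If you label the domain a negative control because S1 is silent, you could dismiss real binding as a sticky sensor.

Antibodies can bind the N-terminal domain strongly while ignoring S1 from the same cell type. That rests on few examples, so I can't say that yours will. Run the domain as a test sample, add the receptor-binding domain, and use an unrelated protein as your negative.

If a domain responds, make one knockout for each N-linked site in it. Include the complex-type sites even if your antibody binds free mannose, since it could still require processed glycans. Whichever knockouts reduce binding should then go into the soluble trimer, separately and together. If trimer binding holds up, the fragment result may be incidental or other sites may compensate, so leave the assignment provisional.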